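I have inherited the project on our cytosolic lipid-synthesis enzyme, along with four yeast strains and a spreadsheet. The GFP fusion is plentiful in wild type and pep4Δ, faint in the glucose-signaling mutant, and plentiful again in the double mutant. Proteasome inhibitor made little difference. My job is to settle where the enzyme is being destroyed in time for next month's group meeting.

The spreadsheet only tells me that Pep4 matters. Its absence might quiet a signal that destabilizes the enzyme, an untested possibility that abundance cannot exclude. I need CMAC images first, to see whether the double mutant stores the fusion inside its vacuoles. Next, the signaling mutant should have luminal fluorescence and a roughly 27 kDa GFP fragment that fades without Pep4. I will also run extracts with and without phosphatase, since reduced phosphorylation after rescue would hint at an upstream change. If the enzyme reappears in the cytosol, I will present the site as unresolved.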